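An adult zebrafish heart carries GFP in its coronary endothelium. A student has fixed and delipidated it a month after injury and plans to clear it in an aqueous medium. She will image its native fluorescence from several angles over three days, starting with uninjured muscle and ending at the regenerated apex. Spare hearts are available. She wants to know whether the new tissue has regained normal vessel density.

Question 1. Why might constant, low laser power still give a misleading answer?

Answer. By the time the apex is recorded, its GFP will have spent days at room temperature and caught light from earlier views. Both reduce fluorescence, and low power limits only the second. Fine vessels may drop below detection, making complete regrowth look incomplete.

Question 2. How should she prepare and mount the heart?

Answer. The essential measure is to keep 1% (w/w) EDTP (Quadrol, a different chemical from EDTA) around it from matching through imaging. This boosts GFP brightness and slows its decline.

For 100 g of medium, she mixes 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water, then reads the refractive index. She leaves the heart in it at 25 °C, protected from light and with fresh medium each day, until it is transparent. Next she mounts it in 2% agarose made with that medium and sets the block at 4 °C. The chamber gets the same medium to prevent washout. She should resist adding extra EDTP, which could change the heart's size and hence its apparent vessel density.

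Question 3. How can she tell whether the protection is adequate?

Answer. The benefit is partial, is poorly quantified over days, and cannot be assumed for fish heart. She should first put neighboring slices of a spare heart through her schedule in three media: with EDTP, without it, and without it at matched pH. The last matters because alkalinity itself affects GFP.

Starting after equilibration, she calculates retention = (final signal − final background) / (initial signal − initial background). Fields viewed only at those two times reveal storage fading, while repeatedly viewed fields add bleaching. She also measures slice size. During the real run, she minimizes exposure and ends by repeating her opening tile.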